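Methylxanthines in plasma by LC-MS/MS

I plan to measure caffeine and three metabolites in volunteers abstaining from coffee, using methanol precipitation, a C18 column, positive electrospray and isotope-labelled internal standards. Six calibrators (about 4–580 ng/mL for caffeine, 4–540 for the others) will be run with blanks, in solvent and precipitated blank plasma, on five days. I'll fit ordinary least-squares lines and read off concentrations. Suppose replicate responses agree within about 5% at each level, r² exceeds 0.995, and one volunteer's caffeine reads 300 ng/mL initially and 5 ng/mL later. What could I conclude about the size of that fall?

Let's start with what we measure, which is a caffeine-to-internal-standard area ratio, converted by subtracting an intercept and dividing by a slope. Scatter of 5% means about 29 ng/mL at our top calibrator but only 0.2 at the bottom. Ordinary least squares treats those absolute errors alike, so noise in the high standards moves the intercept. Depending on spacing, we could roughly expect a shift of 3 ng/mL, sometimes more, while r² still exceeds 0.995. That is trivial at 300 but comparable to our entire later reading. A sample with almost no caffeine could read 5, and so could one containing 10.

What else could give or hide that signal? The labelled standard should handle ion suppression, but donor plasma often contains caffeine. Just a few ng/mL in our calibration matrix would raise the intercept and make the volunteer read too low. Our blanks and solvent curves can reveal this, so we should check that the plasma blank is below about 20% of the lowest calibrator's response.

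We can conclude that caffeine fell by roughly 295 ng/mL, or more than about 95%, but we cannot yet claim a 60-fold fall or derive a half-life. A true final value between 2 and 8 would mean anything from about 150-fold to 40-fold. We should refit the existing data with 1/x² weighting and check that the lowest calibrator, and ideally an independent low control, back-calculate within 20%. If the sample then falls below the validated limit, we report the fold change as a lower bound.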